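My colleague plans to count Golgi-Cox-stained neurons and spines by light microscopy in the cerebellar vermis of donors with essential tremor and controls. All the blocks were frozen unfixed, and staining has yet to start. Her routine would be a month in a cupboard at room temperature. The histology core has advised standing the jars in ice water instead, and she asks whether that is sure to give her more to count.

Yes. For human cerebellum frozen without fixative, the improvement over a month of warm impregnation is established. Her cupboard routine would reveal only about a quarter as many neurons, even though some long dendrites might look convincing. The price of the cold is a maximum visible reach around 15% shorter, which is acceptable for counting cells and spines. She should use a real ice-water bath, because a refrigerator yields fewer neurons, and allow the full period for spines to fill. I recommend 30 days on ice, in darkness, for both donor groups.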